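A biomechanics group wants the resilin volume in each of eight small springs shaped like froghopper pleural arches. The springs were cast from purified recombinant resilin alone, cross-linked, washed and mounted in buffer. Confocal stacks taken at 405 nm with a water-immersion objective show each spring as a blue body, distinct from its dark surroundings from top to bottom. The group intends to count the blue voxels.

Begin with the sources of light in a voxel. Its blue intensity is approximately I = ar + bc + d, where r and c are the fractions occupied by resilin and chitinous cuticle, a and b are their brightnesses, and d is background.

In a real adult froghopper arch, both materials contribute at 405 nm. One intensity cannot determine two unknown fractions, which is why the resilin there needs an Acridine Orange stain.

These springs were cast from resilin alone, so c = 0 and r = (I − d)/a. Although 405 nm is far from resilin's best excitation wavelength, the signal here is clear throughout. Blue fluorescence therefore marks resilin, and the group can count it as planned.

Estimate d from the buffer and a + d from the spring's interior at the same depth. A voxel is more than half filled when I exceeds d + a/2. If N voxels pass that threshold, the hydrated volume is V = N × Δx × Δy × Δz. Water immersion closely matches the buffer, so the nominal z-step will serve. Shift the threshold slightly to estimate the uncertainty at the edges.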